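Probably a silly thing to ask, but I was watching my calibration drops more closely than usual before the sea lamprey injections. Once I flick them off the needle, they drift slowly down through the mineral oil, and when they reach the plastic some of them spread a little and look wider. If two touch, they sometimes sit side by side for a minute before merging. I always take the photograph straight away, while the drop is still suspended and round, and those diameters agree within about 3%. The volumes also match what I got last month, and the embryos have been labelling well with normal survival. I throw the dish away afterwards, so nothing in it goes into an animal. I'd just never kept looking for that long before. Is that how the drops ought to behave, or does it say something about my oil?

Yes, that's how they ought to behave, and your oil sounds fine. Water is denser than mineral oil, so the drops sink, slowly because they're tiny and the oil is viscous. On reaching the plastic, some wet it and flatten, which makes them look wider without changing their volume. Touching drops pause before merging because the thin film of oil between them takes time to drain.

You're already measuring at the right moment, since the volume calculation assumes a sphere. Diameters within 3% correspond to volumes within about 9%, which is good for microinjection, and it fits with your steady calibrations and healthy, well-labelled embryos. Carry on as you are, and just skip any drop that lands or merges before you get the photograph.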